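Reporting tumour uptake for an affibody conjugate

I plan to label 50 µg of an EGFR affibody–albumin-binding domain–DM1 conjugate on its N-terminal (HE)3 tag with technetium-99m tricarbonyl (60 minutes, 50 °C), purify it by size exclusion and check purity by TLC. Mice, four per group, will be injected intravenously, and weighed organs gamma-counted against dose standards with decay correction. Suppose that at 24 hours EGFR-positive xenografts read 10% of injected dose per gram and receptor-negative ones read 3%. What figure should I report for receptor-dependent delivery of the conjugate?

The receptor-negative tumours estimate what arrives without EGFR binding, including conjugate in tumour blood and conjugate that leaks into the tissue. That background is expected to be substantial because albumin binding keeps the protein circulating. Subtracting it is reasonable when the two xenografts are similar in size and vascularity.

The counter detects technetium, so the subtraction also depends on the label staying with the protein. Could histidine or other ligands in plasma strip it from the tag? Technetium(I) tricarbonyl is kinetically inert once bound to a histidine-based tag, and these complexes generally withstand histidine concentrations far above the roughly 0.1 mM in plasma. Your size-exclusion step removes unbound label before injection. Any small amount released later would have no affinity for EGFR and would contribute similarly to both groups, so it could not plausibly create a gap this large. Label loss is no reason to adjust the result.

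The calculation is therefore 10 minus 3. Give both measured means with their standard deviations, and calculate a confidence interval for the difference from the individual animals, four per group.

Report receptor-dependent uptake of the labelled conjugate as about 7% of injected dose per gram at 24 hours, which is roughly 70% of the total uptake in EGFR-positive tumours, with a positive-to-negative ratio of about 3.3.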